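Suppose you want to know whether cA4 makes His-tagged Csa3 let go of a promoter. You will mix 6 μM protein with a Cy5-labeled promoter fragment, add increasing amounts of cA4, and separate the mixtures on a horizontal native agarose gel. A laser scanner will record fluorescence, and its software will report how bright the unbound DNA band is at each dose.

**1. Would a brighter unbound band demonstrate release?**

No. At micromolar levels this protein precipitates with promoter and unrelated DNA alike, and precipitated DNA cannot enter agarose any more than polyacrylamide. Excess cA4 prevents visible precipitation, which is probably why free probe rises while the faint soluble complex persists. A mutant unable to bind cA4 would not settle the matter, since release and solubilization both require binding.

**2. How should the gel be run and scored?**

Load the promoter beside unrelated DNA of similar length, at equal probe input, with and without cA4. Include a DNA-only lane for each. Extend the scan over the wells, and measure free, complex, well and smear signals separately. Divide each by the DNA-only total, then calculate:

Missing fraction = 1 − (free + complex + well + smear).

The denominator matters because material can wash out of a submerged well, and percentages within a lane hide that loss. A steady complex with falling well or missing signal, or a similar response from unrelated DNA, points toward solubility. To examine it, incubate 50 μM protein and 10 μM DNA, with and without 500 μM cA4, for 30 minutes at 20 °C without detergent, and look for precipitate. Clearing supports solubilization in the more dilute gel samples without proving it.

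**3. Which measurement decides the question?**

Affinity in cleared solution decides it. Spin for 5 minutes at 6000 rpm and compare protein and DNA levels before and after, since losses make nominal concentrations wrong. If much disappears, first try less protein or adjusted salt or detergent, and recheck. Using microscale thermophoresis, titrate both DNAs with no ligand, excess cA4 and a nonbinding analogue. Divide Kd with cA4 by Kd without it. Expect little change, though roughly twofold weakening is possible. Report weakened promoter binding only if the ratio exceeds one by more than replicate error and the analogue's effect.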